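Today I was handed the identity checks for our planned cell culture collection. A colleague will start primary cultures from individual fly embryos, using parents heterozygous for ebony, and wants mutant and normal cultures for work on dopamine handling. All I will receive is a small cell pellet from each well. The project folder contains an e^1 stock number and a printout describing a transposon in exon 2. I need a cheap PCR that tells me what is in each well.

Before anyone crosses flies, I must amplify across that exon 2 site in dark homozygous adults, alongside wild type. Cells give me no colour to check against, and e^1 can give a normal-sized product despite its annotation. Findings differ between laboratories, so I need the answer for our vial.

If I see that band, the assay is finished. I would label every well wild type and be wrong about three times in four. Could a transposon primer help? No, because mutant cultures would keep the normal band and at best pass for heterozygotes. I could not conclude that the allele is functional or that it has no insertion elsewhere.

We only need loss of function, so my route is as follows.

1. I will obtain e^11, which has a deletion of about 500 bp, and outcross it to our control background for about six generations.
2. I will compare overlapping amplicons across ebony in mutant and normal adults, then sequence the shortened product.
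3. I will place primers outside both breakpoints. For a normal product of 1,100 bp, I expect about 600 bp from mutants and both sizes from heterozygotes.
4. I will test equally small pellets from known heterozygous cultures, because the short product may outcompete the long one. I will also check that intercross embryos approach 1:2:1.
5. If we need proof of loss, I will blot adult extracts for Ebony. The protein should be undetectable, whereas the mRNA can be elevated, making quantitative RT-PCR misleading.
6. I will ask for key phenotypes to be confirmed by RNAi, because changing alleles may change the biology.

If my colleague insists on e^1, I can sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes. A larval-visible balancer is of little use for these pellets, and many balancers carry ebony mutations anyway.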